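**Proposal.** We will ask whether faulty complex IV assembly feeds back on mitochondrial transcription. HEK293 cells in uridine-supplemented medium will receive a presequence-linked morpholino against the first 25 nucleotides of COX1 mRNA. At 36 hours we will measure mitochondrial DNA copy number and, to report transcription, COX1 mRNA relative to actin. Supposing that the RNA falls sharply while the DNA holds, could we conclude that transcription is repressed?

**Review.** Most readers will ask about loss of template, which steady copy number would exclude.

My concern is that your reporter is also the object of your intervention. The amount of a message reflects removal as well as production, and preventing its use may change that amount even when nothing you add can cut it.

Here COX1 mRNA is both the blocked message and the sole witness for transcription. In human cells, a 5′ morpholino can deplete it rapidly and strongly while other mitochondrial transcripts hold steady for about 48 hours. You could therefore announce organelle-wide repression from a response confined to one RNA. Impaired translation may be responsible, but labs disagree on whether ribosome inhibitors lower this transcript, so check the response in your cells.

Please add several untargeted mitochondrial mRNAs, and sample from a few hours through 48 hours. Confirm the block by labeling new mitochondrial proteins under emetine. Include a morpholino binding about 200 nucleotides in, which should spare both synthesis and transcript. Then express COX1 against actin and against the untargeted messages. If it falls against both, report selective loss of COX1 mRNA, and make no claim about transcription.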